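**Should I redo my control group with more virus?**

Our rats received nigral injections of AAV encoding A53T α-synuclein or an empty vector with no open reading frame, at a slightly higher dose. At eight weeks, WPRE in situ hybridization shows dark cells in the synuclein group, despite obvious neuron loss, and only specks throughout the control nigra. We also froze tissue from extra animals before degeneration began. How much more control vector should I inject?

**Best answer**

Don't increase it on this evidence. Non-coding transcripts tend to stay speckled while coding transcripts fill cells, so a well-delivered control can look fainter even at a higher dose and against a damaged nigra. Extra vector risks gliosis.

Instead, trace the territory containing labeled cells on serial sections, including cells with isolated specks. Divide its area inside the nigra by total nigral area and compare groups. Then quantify vector DNA in your frozen tissue. Evidence for the staining difference is limited, and the DNA will check delivery independently.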